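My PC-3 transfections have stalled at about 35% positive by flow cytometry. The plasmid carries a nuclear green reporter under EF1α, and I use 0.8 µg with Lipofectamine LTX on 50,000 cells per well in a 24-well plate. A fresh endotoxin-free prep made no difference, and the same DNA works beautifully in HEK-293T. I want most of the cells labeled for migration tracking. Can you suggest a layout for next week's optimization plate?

The customary plate raises DNA and lipid together, which assumes that too little plasmid is getting in. PC-3 cells take up plenty, however, and the excess appears to set off antiviral defenses that reduce expression. Every well on such a plate could be above the best dose.

Instead, fix LTX at 2.75 µL per well and vary only the plasmid. Assign three wells each to 1, 0.5, 0.25, 0.1 and 0.05 µg, with further wells for lipid alone and untreated cells. Expect the best result near 0.1 µg, where a positive minority may become a majority. Resist shrinking the lipid to match, and add no carrier, since it is also foreign DNA.

Prepare a plate for each of the 24- and 48-hour readings. Check percent positive, signal strength and viable number, then use the least DNA that stays on the plateau with trackable nuclei.

This advice rests on a single reagent and reporter, and the immune mechanism is not established. IFNL1 RT-qPCR will show whether the response eases with dose. Afterward, try keeping serum present for a possible smaller gain.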